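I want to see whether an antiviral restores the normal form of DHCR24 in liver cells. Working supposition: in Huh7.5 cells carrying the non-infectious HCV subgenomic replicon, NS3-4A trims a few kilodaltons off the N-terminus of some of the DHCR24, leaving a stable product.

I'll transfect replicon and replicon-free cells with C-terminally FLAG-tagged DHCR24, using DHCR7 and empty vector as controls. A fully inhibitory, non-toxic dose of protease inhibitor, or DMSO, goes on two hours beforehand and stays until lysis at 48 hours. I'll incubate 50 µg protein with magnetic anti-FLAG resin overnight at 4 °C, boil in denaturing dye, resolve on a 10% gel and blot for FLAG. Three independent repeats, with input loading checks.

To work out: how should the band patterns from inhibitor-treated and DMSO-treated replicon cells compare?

Let's follow one tagged DHCR24 molecule. It is translated some hours after transfection and settles in the ER membrane. In a DMSO-treated replicon cell it may meet NS3-4A and lose its N-terminus, keeping its C-terminal FLAG. In a treated cell, the protease was blocked before the plasmid arrived, so our molecule stays whole. The product's stability is no obstacle, because there is no older tagged product to clear. The replicon will also decline over 48 hours, leaving little protease to act during the cold overnight incubation.

Could we get an extra band simply by expressing a tagged copy? Alternative initiation or host proteolysis could produce one, but it should also appear in replicon-free cells and persist with inhibitor. To mislead us, it would have to depend on both the replicon and the drug, which is unlikely. Overexpression may alter the fraction cut, so we would need an endogenous blot to quantify that for the cell's own enzyme, but our comparison holds.

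Finally, we boil our molecule off the resin, along with some antibody. Full-length protein should run at roughly 60 kDa and the product a few kilodaltons lower, which a well-run 10% gel can separate. Heavy chain at about 50 kDa is nearby if our secondary recognises it, but should lie below the pair. The empty-vector lane identifies it, and directly conjugated anti-FLAG avoids it.

So we expect a doublet in DMSO-treated replicon cells, comprising full-length DHCR24 and a slightly faster band. With inhibitor, the lower band should be absent or very faint, leaving the full-length band seen in replicon-free cells. DHCR7 should show no corresponding shift, and empty vector no specific band. The normal pattern returns because newly made DHCR24 is protected from cleavage.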